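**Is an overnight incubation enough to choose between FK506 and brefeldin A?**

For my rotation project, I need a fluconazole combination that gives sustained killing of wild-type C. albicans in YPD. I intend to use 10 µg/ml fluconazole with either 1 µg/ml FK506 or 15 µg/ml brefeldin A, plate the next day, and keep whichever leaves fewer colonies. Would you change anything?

**Best answer:** Yes, extend it to 72 h. A good first-day kill doesn't tell you whether the population will stay down. At those doses, FK506 allows regrowth, as does cyclosporin A, while brefeldin cultures remain at or below the detection limit.

Take samples at the start and daily for three days, however clear the broth looks. Wash them and plate on drug-free agar, both undiluted and across plenty of dilutions. Report the 24 h kill as a separate result, and keep the partner with the lower viable count at 72 h.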